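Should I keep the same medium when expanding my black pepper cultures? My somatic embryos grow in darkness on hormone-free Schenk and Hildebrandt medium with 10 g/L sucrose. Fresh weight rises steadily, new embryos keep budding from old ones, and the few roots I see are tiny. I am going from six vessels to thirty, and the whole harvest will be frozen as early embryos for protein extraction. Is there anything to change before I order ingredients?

Keep your recipe and order more sucrose.

Sucrose does become a problem in black pepper when embryos are being converted into plantlets for soil. At 3%, it lets proliferation continue and gives weak taproots, so around half the plantlets may die after potting. For that stage, you would replace it with 30 g/L glucose to get sturdy roots.

Your harvest, however, is going into the freezer as embryos. Nothing has to build a taproot or survive hardening, and the budding you describe is exactly the growth you need. Switching to 3% glucose would suppress multiplication and leave you less tissue to extract.

Prepare the same hormone-free medium with 10 g/L sucrose, divide healthy embryo clusters among the new vessels, and leave them in the dark. Hold the vessel size, inoculum weight and subculture interval constant so that your existing growth records remain useful. If six vessels cannot seed thirty at your normal density, expand over two passages. Check that weight gain stays in its usual range, and harvest at a consistent developmental stage.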